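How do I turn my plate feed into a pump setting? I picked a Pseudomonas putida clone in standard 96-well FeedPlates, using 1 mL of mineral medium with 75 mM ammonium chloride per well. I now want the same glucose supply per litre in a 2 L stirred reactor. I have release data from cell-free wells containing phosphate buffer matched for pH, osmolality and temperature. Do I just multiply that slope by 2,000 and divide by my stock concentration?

That would feed about twice the glucose your clone had. Above roughly 20 mM, ammonium halves measurable delivery from standard plates, possibly by reacting as ammonia with glucose inside the silicone. Your buffer misses this. The high-release formulation is largely immune, but yours is not.

Repeat the time course in your actual medium without cells, using three wells per point and correcting for evaporation by weight. Fit the linear region to mass = v × time + initial burst. With v in mg/h, set the pump in mL/h to 2,000 × v divided by the stock concentration in mg/mL.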